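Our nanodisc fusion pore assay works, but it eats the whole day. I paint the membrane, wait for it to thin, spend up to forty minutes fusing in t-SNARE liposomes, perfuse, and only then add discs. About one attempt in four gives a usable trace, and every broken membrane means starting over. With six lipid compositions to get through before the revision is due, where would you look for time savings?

I would go after the forty minute fusion step, because shortening it also makes every breakage cheaper. Try an osmotic gradient, such as 250 mM KCl cis against 50 mM trans, with liposomes loaded with 200 to 300 mM sucrose. Pipette a few microliters right at the aperture, stir, and cap the wait at ten to fifteen minutes. Restore your recording buffer during perfusion, and confirm on your reference composition that pore properties match the existing data.

You can also skip fusion by drying the t-SNAREs in with the lipid. Mix 5 µL of 30 mM lipid in water with 1 µL of t-SNARE liposomes (about 400 nM protein) and vacuum dry over the aperture for an hour, staggering cups so each is mounted as soon as it is dry. Fill trans, press on the cup's top to unplug the hole, fill cis and reseal with a brush dipped in plain decane. Once it thins, perfuse and add discs. This also suits lipids like DPPS that dissolve poorly in decane, but check yield and pore properties on your reference composition first.

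Next, tally where your last twenty attempts failed. If they broke during perfusion, slow and balance the flow, or use a 100 to 150 µm aperture. If they survived but gave no pores, check both protein preparations in a bulk lipid mixing assay. If thinning is slow, pre-paint the aperture, use less lipid and thin with an air bubble. Abandon any membrane that is leaky or still thick after five minutes.

Keep three or four cups cleaned and, if painting, pre-painted, and prepare all six lipid mixes and single-use protein aliquots in one session. A borrowed second rig lets you load one membrane while recording another.

Reviewers will want comparable data, so switch to drying only if you can run all six compositions and their controls that way. Run the control and the most informative compositions first, and if two days of adjustments bring no gain, ask for an extension early.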